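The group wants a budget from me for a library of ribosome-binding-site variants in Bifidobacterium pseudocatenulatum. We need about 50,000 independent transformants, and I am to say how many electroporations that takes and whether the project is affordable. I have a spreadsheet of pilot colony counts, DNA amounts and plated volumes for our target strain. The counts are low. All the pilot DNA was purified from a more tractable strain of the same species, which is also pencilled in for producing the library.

I could divide 50,000 by the colonies per pulse, but that would build the choice of donor into the budget. The pilot DNA carried another strain's methylation. Restriction–modification systems differ within species, so those marks may have offered no protection and may have pushed yield below that of unmethylated DNA. How frequently that happens is unsettled. Without an unmethylated control, I can't treat these counts as the best we can do.

I need to fix the source before costing anything. A restriction-deficient derivative of our target that retains its methylation would be ideal, potentially cutting the pulses needed by a factor of a hundred or more. If none exists, I'll plan on verifying the DNA in a cloning strain and producing it in dam⁻ dcm⁻ E. coli. The relative needs a compatible methylome or a win in a new pilot.

For that pilot, I'll raise one anaerobic culture of the wild-type target to OD600 0.3–0.4 in MRS with cysteine and 0.2 M sucrose. The cells get chilled, washed twice with cold 10% glycerol and concentrated 75-fold. I'll ice 100 µL portions for 15 minutes with 0.5 µg of the same plasmid from each source, in triplicate, including unmethylated and DNA-free controls. A pulse of about 5 ms at 1.5 kV in 1 mm cuvettes is my provisional setting. Then come 0.9 mL of broth, 2.5 hours of anaerobic recovery at 37°C, and two to three days of selection, on 10 µg/mL chloramphenicol if marker and strain allow.

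Efficiency equals colonies divided by (micrograms × fraction plated). Any donor must exceed the unmethylated value. Pulses required are then 50,000 divided by (efficiency × micrograms per pulse), confirmed at the working dose of 0.5–1.5 µg unmethylated or 250 ng matched.

If that is still unaffordable, I'll cost removing recognition sites or making our own donor. That means early stops in endonucleases whose sites occur in the vector, with methyltransferase and specificity genes retained. Neither will help much if restriction is inactive or the replicon is unsuitable.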